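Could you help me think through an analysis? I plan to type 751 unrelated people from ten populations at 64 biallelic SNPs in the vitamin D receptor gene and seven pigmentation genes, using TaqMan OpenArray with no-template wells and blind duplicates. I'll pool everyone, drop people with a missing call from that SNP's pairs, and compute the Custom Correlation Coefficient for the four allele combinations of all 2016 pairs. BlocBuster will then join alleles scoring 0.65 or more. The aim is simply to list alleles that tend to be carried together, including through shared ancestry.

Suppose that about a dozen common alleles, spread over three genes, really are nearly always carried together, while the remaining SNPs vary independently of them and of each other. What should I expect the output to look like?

The cutoff of 0.65 needs comparing with what independent alleles score, because this coefficient is not centred on zero. With the standard scaling, two independent alleles score 0.50 when both have frequency 0.5, and at most about 0.63 when both have frequency 0.75. That looks close, so could some of your 8064 scores cross by chance?

Even at the least favourable frequencies, reaching 0.65 takes a genotype correlation of roughly 0.16. With 751 people, chance correlations have a standard deviation of about 0.036, so that is around four and a half standard deviations. You would expect well under one false link in the whole analysis. Dependence among the scores doesn't raise that expectation, and a few missing calls won't change the conclusion.

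By comparison, alleles that always travel together score roughly 0.75 at frequencies of 0.5 to 0.75, and stay above your cutoff from about 0.4 to 0.85.

With your common alleles in that range, expect one densely connected bloc of about a dozen alleles spanning the three genes, with up to 66 links, and the other SNPs left unconnected. If the frequencies are around 0.4 to 0.6, the alternative alleles at the same SNPs should form a second, mirror-image bloc, which is the same association seen from the other side. Any contribution from shared ancestry belongs on your list, given your aim.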